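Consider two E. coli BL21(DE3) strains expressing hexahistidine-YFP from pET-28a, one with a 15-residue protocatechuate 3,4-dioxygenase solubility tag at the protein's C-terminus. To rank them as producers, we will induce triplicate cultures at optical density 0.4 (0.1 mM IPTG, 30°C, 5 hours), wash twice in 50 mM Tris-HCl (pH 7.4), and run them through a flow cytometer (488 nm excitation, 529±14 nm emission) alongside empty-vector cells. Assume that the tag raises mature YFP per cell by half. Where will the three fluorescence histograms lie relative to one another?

The empty-vector histogram will lie far to the left, the untagged YFP histogram well to its right, and the tagged histogram a little further right again, at about 1.5 times the untagged median after background subtraction.

Empty-vector cells give only weak autofluorescence, while the signal from induced cells is proportional to their mature YFP. Could the tag shift the emission enough to change the fraction passing the 515–543 nm filter? It would have to alter the chromophore's immediate surroundings, but these are buried inside the rigid beta barrel, and the C-terminus lies outside, where fusions are routinely tolerated. YFP also peaks near 527 nm, in the middle of the window, so even a shift of a nanometre or two would be trivial beside a 50% gain.

On a logarithmic axis, that gain is about 0.18 of a decade. The two YFP histograms will therefore probably overlap, but their medians should separate consistently across the triplicates, correctly ranking the tagged strain as the better producer.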